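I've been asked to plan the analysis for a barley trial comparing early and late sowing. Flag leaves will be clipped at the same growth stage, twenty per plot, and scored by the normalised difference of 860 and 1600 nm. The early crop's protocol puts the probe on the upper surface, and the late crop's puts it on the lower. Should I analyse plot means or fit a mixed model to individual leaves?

Either would do, except that something besides sowing separates my groups, and it could feed the score. When that happens, statistics faithfully attribute the extra contribution to the group label. I'm reminded of ranking neuron pairs for excitatory connections: the score also rises when one cell predicts the other's silence, so many apparent winners aren't connected at all.

My unwanted contributor would be leaf face. If barley resembles wheat, the late crop will look wetter than it should, and neither analysis could separate that from sowing date. For barley this is only a suspicion.

In wheat flag leaves, the lower face reflects more near-infrared and less near 1600 nm, inflating this index even though the strong water bands favour the upper face. Structure or composition is probably behind it. I'll ask for both faces of the same leaves in both crops, plot lower minus upper reflectance, and test face, sowing and their interaction. I'll also fit the PROSPECT model for water thickness, which shows no detectable face bias in wheat, and check that here. Then I can analyse plot means from one face.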